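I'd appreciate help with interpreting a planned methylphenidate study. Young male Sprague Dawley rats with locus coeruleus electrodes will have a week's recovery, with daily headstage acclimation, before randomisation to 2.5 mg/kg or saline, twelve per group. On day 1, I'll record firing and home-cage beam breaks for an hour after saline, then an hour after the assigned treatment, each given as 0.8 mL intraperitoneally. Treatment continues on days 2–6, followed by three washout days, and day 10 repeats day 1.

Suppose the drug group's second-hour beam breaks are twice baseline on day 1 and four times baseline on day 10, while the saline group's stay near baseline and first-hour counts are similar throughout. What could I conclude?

You could conclude that repeated methylphenidate at 2.5 mg/kg produced locomotor sensitisation that was present after three drug-free days. The same dose raised activity to four times baseline instead of twice, assuming that the change holds up across animals.

The main alternative is that the rats simply became more active as they recovered from surgery, or learned to react to the injection. Either would have to be large to double the response, and should show up after saline too. Your first-hour counts are stable, including in the drug group, and the saline group stays near baseline despite identical handling, tethering and injection volumes. Those explanations therefore do not fit, and the stable baseline also means the larger ratio reflects more movement. Methylphenidate clears within hours in rats, so accumulation will not explain it either.

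Test the group × day × hour interaction with the rat as the unit, and show individual responses. You can then use the recordings to ask whether changes in locus coeruleus firing accompany the sensitised behaviour.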